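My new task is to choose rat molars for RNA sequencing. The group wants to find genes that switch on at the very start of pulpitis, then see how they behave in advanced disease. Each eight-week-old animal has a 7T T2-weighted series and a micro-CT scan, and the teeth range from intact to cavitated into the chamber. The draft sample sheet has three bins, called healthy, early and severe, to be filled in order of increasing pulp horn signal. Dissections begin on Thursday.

I should build the bins from micro-CT depth and the extent of the MRI signal, and let histology define early disease. Healthy horns at this age are nearly always bright, and they look alike under moderate caries. Peak signal does not detectably climb with deeper unexposed lesions, and it falls at exposures. The draft sheet would therefore scatter healthy pulps among the disease bins and could put the sickest in the healthy bin, spoiling every expression contrast.

I will use four groups: sound, middle-third, inner-third and exposed. Against age-matched sound teeth, I will follow each pulp through neighboring slices and annotate it as horn-only brightness, wider coronal brightness or focal darkening at an exposure. These mean, respectively, no visible difference from normal, probable spreading inflammation and probable severe inflammation.

Middle-third teeth are only candidates for the early group. Because these patterns rest on limited evidence, I will reserve companion teeth from every group for CD43 and CD68 staining before we pay for libraries.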